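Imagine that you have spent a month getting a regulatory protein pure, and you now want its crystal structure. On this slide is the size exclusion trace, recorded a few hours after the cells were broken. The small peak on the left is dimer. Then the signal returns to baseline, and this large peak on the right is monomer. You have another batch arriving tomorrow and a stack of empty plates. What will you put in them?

Many of you will choose the monomer because there is so much of it. But look at that baseline. These forms survive a trip down the column separately, so any exchange is slow, and a sample only hours old may be nowhere near equilibrium. Give it a few days and the little peak may be the big one.

So split tomorrow's batch. Between a third and a half goes into the cold room at four degrees, at several milligrams per millilitre if it stays soluble, because dilution works against dimers. Separate the rest, discard the valley, set trays from each peak and snap-freeze the excess in small portions.

Each day, for three days at least, inject the same volume and concentration of your cold sample. Divide the dimer area by the two areas added together. If that number never changes, ageing offers you nothing. If aggregate builds up or protein goes missing, stop early. Run gels with and without reducing agent, too, so that you notice proteolysis or disulfide bonds.

When the number has climbed and flattened, get your plates ready, and only then run the column again. Concentrate both pools equally and put them directly into the same screens at the same temperature.

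Now reinject those pools after one day and after three. Suppose each has made some of the other. Should you tip them together? No! You have just learned that your samples have a shelf life. Perhaps only one will crystallize, and it may lose that ability in the fridge. Do your waiting before the last column. Afterwards, use protein fresh, or freeze it promptly and check a thawed sample.

Note the species and its age on every plate, and keep looking for months. When a hit won't repeat, separate fresh protein first.

I should add that the evidence here is qualitative and limited to one protein. That is why you measure your own time course and give both forms a chance.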